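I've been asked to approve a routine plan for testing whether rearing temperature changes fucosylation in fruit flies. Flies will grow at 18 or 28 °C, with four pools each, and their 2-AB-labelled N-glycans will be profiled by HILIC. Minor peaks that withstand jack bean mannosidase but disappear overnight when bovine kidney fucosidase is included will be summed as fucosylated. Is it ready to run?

The whole score depends on a purified protein behaving exactly as named. Purification leaves other properties uncontrolled, and their effects can masquerade as biology. I remember that only some preparations of alpha-1-antitrypsin make blood cells yield an anti-inflammatory medium, probably because processing alters a thiol on the protein.

With kidney fucosidase, the uncontrolled property is residual β-N-acetylglucosaminidase, up to about 0.2%. A night is probably long enough for it to clip terminal GlcNAc, after which mannosidase can finish off a small, fucose-free peak. Our totals would run high, and a temperature effect on GlcNAc-capped glycans would be reported as one on fucose.

It isn't ready, since vanishing in the double digest doesn't demonstrate fucose. I'll add a glucosaminidase-only aliquot to find the capped peaks, and require a mass for every candidate, counting 146.06 Da for fucose and 203.08 Da for GlcNAc. Only confirmed peaks will enter the sum, with their areas taken from an undigested profile.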